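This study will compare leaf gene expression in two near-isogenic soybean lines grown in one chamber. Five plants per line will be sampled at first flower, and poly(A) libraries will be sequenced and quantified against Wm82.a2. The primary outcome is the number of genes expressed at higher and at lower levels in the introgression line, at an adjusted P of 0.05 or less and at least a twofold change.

Before normalization, we will set aside models matching nuclear or organellar rRNA at about 90% identity over 100 bases, reviewing borderline cases manually. Wm82.a2 annotates dozens of ribosomal DNA segments as genes, and unequal rRNA carryover could push them past our thresholds together, inflating one direction. Abundance and splice-variant filters would not prevent this. Their share could reach a quarter to a third of that direction, but it is poorly established, so we will report the primary outcome both including and excluding them. Only the latter will be interpreted. Ribosomal protein genes will remain in the analysis.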